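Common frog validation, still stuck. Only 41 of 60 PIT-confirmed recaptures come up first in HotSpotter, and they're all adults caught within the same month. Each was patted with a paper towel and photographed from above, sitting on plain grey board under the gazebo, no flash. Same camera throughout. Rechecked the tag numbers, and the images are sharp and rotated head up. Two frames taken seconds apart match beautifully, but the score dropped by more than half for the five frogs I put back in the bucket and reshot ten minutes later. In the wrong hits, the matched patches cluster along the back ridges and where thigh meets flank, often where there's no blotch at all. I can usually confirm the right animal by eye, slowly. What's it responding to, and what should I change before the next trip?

It's most likely matching shadows and gloss. Even on a blotted frog in shade, the ridges and thigh creases cast shadows and catch light. HotSpotter treats these as markings, but they shift whenever the frog moves.

Posture adds to this, since folded legs hide markings and make strong edges that look alike between frogs. Zoom in on the wrong matches. White specks or streaks mean glare, while dark ridges or folds mean shadows and posture.

Before the trip, I'd do the following:

1. Photograph them submerged, which largely removes both shadows and gloss. Rinse each frog, then hold it briefly just under clean, still water in a plain tray. Shade the surface, leave the flash off and replace dirty or bubbly water.
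2. Standardise the pose. Have an assistant gently draw the hind legs back by the ankles, without twisting or fully straightening them, or covering their markings. Keep the back level, with the camera at a fixed height. If you're alone, let the frog float and check at least ten candidates.
3. Crop to the whole body and legs, leaving out as much background as possible.
4. Repeat your bucket test on five to ten frogs with both setups, as the gain is less certain for common frogs outdoors. The ten-minute scores should stand well clear of the best wrong hit, with matches sitting on blotches. Don't expect them to equal frames taken seconds apart.

If glare persists, put linear polarising film over an LED lamp and a polariser on the lens, then rotate it until the shine disappears. Exclude daylight with a dark box.

For the existing pictures, recrop to the back, from behind the eyes to the vent, then try inpainting any near-white highlights on copies. Painting them black just creates new features. Rerun the 60 recaptures and count how many reach the top five or ten, since that may be enough with confirmation by eye.

Keep PIT tagging until the new setup validates. If the remaining misses are mostly plain frogs, those may always need tags or manual matching.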